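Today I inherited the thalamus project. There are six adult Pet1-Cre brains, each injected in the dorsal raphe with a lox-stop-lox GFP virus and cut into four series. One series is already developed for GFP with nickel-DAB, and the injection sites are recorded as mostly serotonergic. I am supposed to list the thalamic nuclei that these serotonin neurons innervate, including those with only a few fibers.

Those thinly supplied nuclei worry me most. DAB tells me where GFP went, but this virus can make some GFP in neurons that lack Cre. At 10¹²–10¹³ particles/ml, I should allow for between one in a hundred and one in ten ascending axons being non-serotonergic. A few such axons might account for an entire sparse field, and the cell body records cannot tell me which ones they are. How often that produces a false target is unmeasured, so I must look.

I will use the DAB slides to shortlist areas with winding, varicose fibers. The neighboring series gets chicken anti-GFP (1:1,000), goat anti-serotonin transporter (1:5,000) and rabbit anti-serotonin (1:5,000) for 48 hours at 4°C, followed by spectrally distinct donkey secondaries.

Every shortlisted area then needs high-resolution confocal stacks. A nucleus makes my list only if transporter or serotonin signal runs along its GFP fibers from plane to plane. I will record the colabeled fraction of GFP length by nucleus and animal, and keep fibers lacking both markers in an unconfirmed column, since they might just be faintly stained.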